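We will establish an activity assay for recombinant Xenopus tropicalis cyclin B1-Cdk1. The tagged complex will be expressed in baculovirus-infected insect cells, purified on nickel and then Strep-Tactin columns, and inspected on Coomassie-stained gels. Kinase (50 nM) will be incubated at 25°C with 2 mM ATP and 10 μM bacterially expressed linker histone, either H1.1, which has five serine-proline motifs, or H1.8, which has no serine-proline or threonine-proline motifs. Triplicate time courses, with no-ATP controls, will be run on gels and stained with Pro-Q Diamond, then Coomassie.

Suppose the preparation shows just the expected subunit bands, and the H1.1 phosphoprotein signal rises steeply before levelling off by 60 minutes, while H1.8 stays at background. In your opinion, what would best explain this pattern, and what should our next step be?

Let's ask what besides Cdk1 could light up H1.1. An insect kinase could survive purification below Coomassie detection. But filling five sites on 10 μM histone takes about 1,000 turnovers per Cdk1 in an hour, a comfortable rate. A 1% contaminant would need roughly 30 per second, after surviving two different affinity columns. It would also have to ignore H1.8, another basic histone with serines and threonines available. That combination is unlikely.

Could the stain mislead us? Pro-Q Diamond can bind unphosphorylated protein weakly, but that would not grow with time or require ATP, and bacterial histones start essentially unphosphorylated. Coomassie tells us whether H1.8 was lost to tube walls or degraded.

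What about the plateau? We would consume at most about 50 μM of our 2 mM ATP, so exhaustion of accessible sites is likelier than ATP depletion, although enzyme decay remains possible.

The best explanation is active cyclin B1-Cdk1 phosphorylating the serine-proline motifs of H1.1, with H1.8 behaving as the expected negative substrate. Next we should sample earlier and titrate the kinase to establish a linear initial-rate assay. Intact mass measurement at the plateau will tell us how many sites are filled and calibrate the stain.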